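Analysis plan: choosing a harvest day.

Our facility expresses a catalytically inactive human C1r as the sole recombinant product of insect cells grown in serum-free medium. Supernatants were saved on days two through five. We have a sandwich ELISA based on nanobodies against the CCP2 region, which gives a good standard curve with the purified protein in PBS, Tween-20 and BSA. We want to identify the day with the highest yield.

The usual diluent will be used. Such nanobodies can miss C1r in serum, probably because calcium-dependent assembly with C1q and C1s covers their epitopes, and that situation calls for 5 mM EDTA. These cultures express C1r alone and contain no serum, so there is no C1 to dissociate. We will assay serial dilutions in duplicate, subtract the medium blank, and interpolate readings within the standard curve. After multiplying by the dilution factors and confirming that the dilutions agree, we will select the day with the highest concentration.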